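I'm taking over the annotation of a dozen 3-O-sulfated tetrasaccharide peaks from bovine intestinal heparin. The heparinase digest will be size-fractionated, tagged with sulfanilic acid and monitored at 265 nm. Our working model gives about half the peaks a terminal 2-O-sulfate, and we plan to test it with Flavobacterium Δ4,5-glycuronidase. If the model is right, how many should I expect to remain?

Answering "six" assumes that everything able to respond in principle will respond in practice. But a visible outcome usually has several prerequisites, and scoring that outcome alone undercounts the underlying state. I'm reminded of corals exposed to the solvent dimethylformamide: they pass checks for death and bleaching while, for unknown reasons, throwing out their digestive filaments. The shared point is only that one quiet endpoint clears nothing.

My underlying state is a free 2-OH, and my endpoint is cleavage. Every miss would look like another sulfated peak, and I might reject a correct model. For this class of tetrasaccharide, misses are known to be common, perhaps most of the free-2-OH compounds, though the evidence is thin. The enzyme's liking for an adjacent 6-O-sulfate probably explains some. So I expect well over six survivors, and can't call them sulfated.

I'll test the model with Δ4,5 2-O-sulfatase: 20 milliunits, pH 7.0, room temperature, 24 hours. Sulfated peaks should shrink as products 79.96 Da lighter grow, possibly within existing peaks. I'll also save untagged material and check that the same compounds absorb maximally about 2 nm below free-2-OH references, near 232 nm.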